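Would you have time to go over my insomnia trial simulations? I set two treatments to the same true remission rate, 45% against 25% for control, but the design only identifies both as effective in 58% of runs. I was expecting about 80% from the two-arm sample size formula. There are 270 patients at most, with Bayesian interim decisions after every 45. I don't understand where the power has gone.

Your simulations may well be fine. The formula gives about 80% power for each comparison at 90 patients per arm, but finding both effective is harder, at about 69% with a shared control. A stricter threshold for multiple comparisons or interim looks could easily bring that to 58%.

Check each treatment's success rate separately. About 72% each would fit that explanation. Then rerun with interim decisions off. If power jumps, look for early futility closures or a rule that stops the trial at the first winner. Delay futility until about 30 patients per arm, and let the remaining treatment continue against control.

If you need 80% for both, try 330 patients without multiplicity adjustment or about 400 with it, and recheck type I error after any change.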